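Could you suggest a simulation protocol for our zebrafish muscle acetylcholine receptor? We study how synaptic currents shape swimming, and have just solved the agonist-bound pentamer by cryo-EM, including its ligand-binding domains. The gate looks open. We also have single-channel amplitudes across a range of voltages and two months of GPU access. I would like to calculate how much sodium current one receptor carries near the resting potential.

A quick calculation restrained to your model could underestimate exactly that inward current severalfold. An open gate still needs a supply of ions, and the lateral windows in the extracellular domain may be constricted in the structure.

Spend your first allocation on relaxation. Restrain the backbone at 5 kcal/mol/Å² for 5 ns, taper over 20 ns, and continue freely for 25 ns. Then run four unrestrained, zero-voltage trajectories of 1 µs, keeping only 0.25 kcal/mol/Å² agonist distance restraints. Short equilibration misses this slow movement.

Discard everything before domain RMSDs, pore hydration, and pore, apical and window radii stabilize. Pick at least two typical, still-open snapshots without knowing their currents. Hold each backbone to its snapshot at 5 kcal/mol/Å², and include the original model for comparison.

Apply 0, ±100 and ±250 mV, with field equal to voltage over box height, for three 150 ns replicates apiece. Divide net charge by time, and check inward and outward slopes separately against your patches. That check matters because the evidence comes from a different receptor, and outward current may end up too high.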